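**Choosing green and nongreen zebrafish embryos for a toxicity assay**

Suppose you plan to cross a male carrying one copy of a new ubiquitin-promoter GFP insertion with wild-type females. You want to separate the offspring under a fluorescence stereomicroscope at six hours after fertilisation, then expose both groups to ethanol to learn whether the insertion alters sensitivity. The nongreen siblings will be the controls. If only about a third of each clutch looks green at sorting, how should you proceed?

**Possible cause.** Some carriers may be too dim to recognise. In mouse embryos, paternal reporters driven by the supposedly constitutive PGK promoter start out weak: mKO2 at Pou5f1 until the 8-cell stage, and EGFP at Sox2 until the blastocyst stage. Those timings cannot tell you how this fish insertion behaves. If it also starts weakly, your controls will contain carriers, and any difference in ethanol sensitivity will look smaller than it is.

**What the count tells you.** The expected bright fraction equals the transmission probability multiplied by the fraction of carriers detected. With transmission of one half, a bright fraction of one third would mean that you detect two thirds of carriers. A quarter of the dark group would then be carriers. Reduced transmission could also lower the count, so genotypes are needed to tell the explanations apart.

**What to do.**

1. Cross the male to noncarrier females for a pilot clutch. About half the embryos should inherit the insertion.
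2. Put embryos into individual numbered wells without selecting by colour.
3. Image them at six hours, using the settings intended for routine sorting.
4. Image them daily over the next few days at the same settings. Record each as bright or dark on every occasion.
5. Genotype every embryo by PCR after the scoring is complete.
6. Compare the calls with the genotypes at each age, looking especially for dark carriers.

If you later use carrier mothers, run a separate pilot, because GFP deposited in eggs can make noncarriers glow.

**Decision.** If colour matches genotype at six hours, sort then, and genotype the dark group whenever the bright fraction consistently falls below half. If it never matches, use another marker. If it matches only later, move the sort to that age, or keep the six-hour exposure and genotype each embryo afterwards.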